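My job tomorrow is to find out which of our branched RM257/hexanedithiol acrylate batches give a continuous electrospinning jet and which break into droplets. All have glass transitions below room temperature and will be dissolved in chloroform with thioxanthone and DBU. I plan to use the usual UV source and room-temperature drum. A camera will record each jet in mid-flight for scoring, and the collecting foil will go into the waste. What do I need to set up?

The ordinary rig will do. Collector temperature matters with these oligomers when the cured mat is the product, since infrared warming of the drum improves the definition and alignment of the collected fibers. Tomorrow's answer comes from pictures taken before anything lands, and nobody will use the deposit. I have no reason to add a lamp or a second set of runs.

What I should attend to is branching and concentration. Linear diacrylates of 1–7.7 kDa give droplets or beaded fibers at 0.3 g/mL, and shorter precursors need more branching to spin. For each batch I will write down the precursor length and R, which is twice the moles of tetrathiol divided by the moles of oligomer. R should stay below 0.5 to avoid microgels.

I will start at 0.3 g/mL, going higher for short precursors, and feed 1 mL/h through a 0.51 mm needle at 20 kV across 20 cm. Then I will score each jet from the video, with the drum unheated as planned.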